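How can a smooth calibration give wrong answers? To calibrate a voltage-sensitive dye, physiologists raise the potassium around cells and calculate the resulting voltages from assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated range shrinks. The dye then seems too sensitive, so later voltage changes are underestimated. An error in a number taken for granted has moved into the number being sought.

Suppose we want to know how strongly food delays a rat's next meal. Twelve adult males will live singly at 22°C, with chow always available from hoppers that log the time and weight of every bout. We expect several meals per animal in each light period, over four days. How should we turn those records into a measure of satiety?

Any simple "effect per unit" takes two things for granted: that the latest input is all there is, and that no input would mean no effect. Whatever these assumptions omit gets credited to the input. Here, dividing interval by meal size sets leftover food and baseline waiting to zero, much as the calibration sets its permeabilities. The rat, like the dye, looks too sensitive, especially after small meals.

Instead, regress each interval on estimated gut fullness at the end of the preceding meal. Start from zero after a long pause. Between meals, let the square root of fullness fall by k × gap/2, stopping at zero, then square it and add the next meal's grams. If x grams take time T to clear, k = 2√x/T. Fit light and dark phases separately, allowing for differences between rats. The intercept estimates baseline waiting, and the slope gives extra delay per gram.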